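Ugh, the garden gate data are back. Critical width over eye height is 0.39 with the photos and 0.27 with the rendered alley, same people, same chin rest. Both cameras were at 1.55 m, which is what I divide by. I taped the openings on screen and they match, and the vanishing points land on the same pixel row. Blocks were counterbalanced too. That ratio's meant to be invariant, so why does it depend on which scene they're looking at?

My best bet is that people experience different eye heights in the two scenes. Perceived eye level can lie well away from the vanishing point, so 1.55 m may be the wrong denominator.

First rule out geometry by counting the pixels from horizon to the opening's base for a matched pair. If the drop is about 1.44 times larger in the photos, that accounts for your whole effect. The garden may fall away, or the rendered floor may sit above world zero. Refit using each image's own width over drop. A sloping path converges off the true horizon, so use level features such as brick courses.

If those match, have the same people set a horizontal line to their apparent eye level in each scene, six to ten times, half from above and half from below. Subjective eye height is the screen distance from base to mean setting, times simulated distance over viewing distance. Divide each person's critical width by that and report both ratios, since convergence isn't guaranteed.

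If a gap remains, people are probably also using familiar size, from latches, bricks or fencing. Render the garden with matched geometry, with and without those objects, and rerun a few observers.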